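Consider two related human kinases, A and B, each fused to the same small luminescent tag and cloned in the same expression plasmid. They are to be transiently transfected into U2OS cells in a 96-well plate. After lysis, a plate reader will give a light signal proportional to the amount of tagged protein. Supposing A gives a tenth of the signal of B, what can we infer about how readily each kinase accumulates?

Start with what produces the light. After subtracting control-well background and normalizing to cell number, write the signal for kinase A in vector 1, below any cellular ceiling, as

S(A,1) = k × P(A) × V(1) × C(A,1).

Here k is the detection factor, P is the protein's own tendency to accumulate, V is the vector's general strength, and C describes how well that particular coding sequence performs in that vector. Dividing A by B gives

R1 = [P(A)/P(B)] × [C(A,1)/C(B,1)].

Detection and general strength cancel, but C remains. Reading a tenfold gap as a fact about the kinases assumes that the two C terms are equal. Vector effects need not cancel like this: in rat 832/13 cells, human G6PC2 is far below G6PC1 from pcDNA3.1D and about level with it from pJPA5.

No amount of replication separates the two brackets. A second vector, however, gives R2 with the same protein term, so

R2/R1 = [C(A,2)/C(B,2)] / [C(A,1)/C(B,1)].

The protein term has gone, and a value well above one means that the gap depends on the vector. A ceiling could also raise this value, by stopping B while A continues to climb. Using less DNA moves B away from that limit, so two doses are needed.

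The procedure follows from this.

1. Transfer both kinases, with identical tags, into another high-expression vector.
2. Transfect all four constructs on one plate at the usual dose and a lower one, from at least two plasmid preparations each.
3. Read lysate dilutions within the linear range, subtract background, and normalize.
4. Calculate R1 and R2 at each dose.

If R2 is closer to one at both doses, report a vector-dependent gap and proceed with vector 2. If it is closer only at the higher dose, suspect a ceiling on B. If it remains near a tenth, measure mRNA and turnover before attributing the gap to the kinases.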